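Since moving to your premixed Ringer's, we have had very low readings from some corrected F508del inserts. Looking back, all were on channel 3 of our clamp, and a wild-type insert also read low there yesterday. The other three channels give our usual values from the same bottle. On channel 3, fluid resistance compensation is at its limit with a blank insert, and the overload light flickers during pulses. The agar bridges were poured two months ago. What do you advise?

Please replace the agar bridges on channel 3 first. Compensation at its limit and an overload during pulses point to excess resistance in that channel's electrode path, most likely a bubble, gap or dried section in an old bridge. The Ringer's is very unlikely to be responsible, since the same bottle works on your other three channels.

Pour all four bridges with about 3% agar in 3 M KCl, or your usual filling solution, and check that the agar is continuous to the tip. Seat the voltage bridges close to the insert at the same spacing as on the good channels, because extra distance increases the resistance to be compensated. With a blank insert in warm, gassed Ringer's, allow 15 to 20 minutes to settle, then zero the offset and reset compensation. You should get a stable offset within a few millivolts, compensation similar to the other channels, and no overload.

If the fault remains, the next suspects are worn Ag/AgCl electrodes or a corroded lead, followed by the amplifier. With the clamp in standby, connect channel 3's complete chamber and electrode assembly to a good channel. If the problem follows the assembly, clear any bubbles or salt from the ports, then swap the current electrodes, voltage electrodes and leads in turn, rechloriding or replacing the faulty part. If the assembly works there, test channel 3 with the clamp's dummy membrane. Failure on that test means its headstage, cable or amplifier needs attention from the manufacturer, and you can use the other three channels meanwhile.

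Confirm the repair with a wild-type insert before committing more F508del cultures. Exclude and repeat all channel 3 recordings since its last good control, including those that looked normal, because an overloaded clamp may not have held zero volts and the readings can't reliably be rescaled. If the other bridges are the same age, replace them too, and store spares submerged in their filling solution.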